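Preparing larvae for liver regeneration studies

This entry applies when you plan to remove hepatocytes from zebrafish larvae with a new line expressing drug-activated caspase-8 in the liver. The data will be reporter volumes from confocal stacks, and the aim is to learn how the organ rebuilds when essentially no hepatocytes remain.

1. Split one clutch into early treatment, late treatment and vehicle groups. In acinar cells, ela3l-driven caspase-8 spares about a twentieth at days 5–7 and virtually none at days 7–9, but a benefit from waiting is not established in liver.
2. Match dose and duration, so that only age differs.
3. Allow clearance, since debris mimics survivors, then divide reporter volume by that of age-matched controls.
4. Adopt the earliest window that clears enough tissue. If neither does, test a later start alongside a higher dose or longer exposure.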